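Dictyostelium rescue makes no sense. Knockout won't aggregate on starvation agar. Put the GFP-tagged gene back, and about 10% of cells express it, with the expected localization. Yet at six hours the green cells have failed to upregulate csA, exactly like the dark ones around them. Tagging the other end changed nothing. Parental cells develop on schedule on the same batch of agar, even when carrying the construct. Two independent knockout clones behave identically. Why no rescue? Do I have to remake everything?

Your construct may be fine. The likeliest explanation is that the rescued cells are surrounded by too many mutants. Strong csA induction depends on cAMP pulses relayed through the population, so if the knockout cannot generate or relay them, or lacks another secreted signal, the 10% that are corrected never get the stimulus they need. I wouldn't remake anything yet. Two matching clones argue against a stray mutation, and normal development of the parent carrying the construct argues against toxicity.

The quickest test is reciprocal mixing. Put 10% labeled parental cells among 90% knockout cells, and 10% labeled knockout cells among 90% parental cells, with pure populations alongside. Keep your usual density and measure csA at six and eight hours. If parental cells also fail among mutants, your present assay could not have shown rescue. If knockout cells induce csA among parental cells, they can respond and mainly lack the signal. If they cannot, mix your dye-labeled transformants into excess parental cells and ask whether the green ones now outperform the dark ones.

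In parallel, starve the transformants in shaking buffer at about 2e7 cells/mL. After one hour, supply 50 to 100 nM cAMP every six minutes for five hours, including parental and unpulsed controls. Induction in both green and dark cells points to defective signal production. Induction only in green cells shows that the fusion restores the response.

For the rescue itself, sort the green cells or pick uniformly expressing clones, aiming for more than 80% positive. Recheck expression just before starvation, since it can drift, and follow development to 24 hours in case rescue is merely delayed.

If parental cells induce csA normally among mutants, or a nearly uniform green population still fails, suspect the fusion or its expression level and timing. Correct localization does not prove activity, and GFP can interfere at either end. At that point, put the untagged gene under its own promoter into your existing knockouts.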